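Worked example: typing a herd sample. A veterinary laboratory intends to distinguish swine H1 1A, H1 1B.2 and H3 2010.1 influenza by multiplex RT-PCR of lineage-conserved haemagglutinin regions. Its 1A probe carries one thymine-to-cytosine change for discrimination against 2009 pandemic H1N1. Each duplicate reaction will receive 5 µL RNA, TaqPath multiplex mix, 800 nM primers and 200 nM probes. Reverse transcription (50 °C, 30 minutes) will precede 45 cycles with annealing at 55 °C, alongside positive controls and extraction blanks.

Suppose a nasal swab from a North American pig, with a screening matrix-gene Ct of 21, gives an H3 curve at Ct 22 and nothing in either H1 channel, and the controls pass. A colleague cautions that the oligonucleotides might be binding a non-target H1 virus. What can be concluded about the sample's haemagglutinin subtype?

A hydrolysis probe gives a curve only when both primers and the probe bind the same short stretch of template. Generous oligonucleotide concentrations and 55 °C annealing can tolerate a few mismatches, which matters between close relatives such as swine 1A and pandemic H1. H1 and H3, however, differ at roughly half their nucleotides, far too many for all three H3 oligonucleotides to bind. Mispriming would also be inefficient and give a late curve, whereas Ct 22 closely matches the matrix Ct of 21. With the controls passing, the sample can be reported as H3, detected by the 2010.1 assay, with neither targeted H1 lineage detected.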